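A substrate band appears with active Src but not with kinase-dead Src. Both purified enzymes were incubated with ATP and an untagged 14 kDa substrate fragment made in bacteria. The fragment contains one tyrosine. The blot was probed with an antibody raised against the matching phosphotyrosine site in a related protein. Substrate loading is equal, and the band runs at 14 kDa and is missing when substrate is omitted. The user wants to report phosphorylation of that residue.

This is the expected result, and the assignment is sound. Comparing active and dead enzyme leaves the site uncertain when the blotted protein has several tyrosines, as an autophosphorylating kinase usually does. All of them go unphosphorylated in the dead control, and even a well-cited antibody against a similar epitope may bind the wrong one.

This fragment offers only one tyrosine, however, and it migrates far from Src. No competing phosphotyrosine can explain the band. Report phosphorylation at that residue and identify the antibody. A phenylalanine substitution is unnecessary.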